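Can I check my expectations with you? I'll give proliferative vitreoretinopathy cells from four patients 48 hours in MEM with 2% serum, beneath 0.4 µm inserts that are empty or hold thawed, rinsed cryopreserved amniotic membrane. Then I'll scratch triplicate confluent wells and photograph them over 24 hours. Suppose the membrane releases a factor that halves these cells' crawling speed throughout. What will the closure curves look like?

A scratch closes mainly because its two edges crawl inward. With similar starting widths, open area falls roughly linearly after any brief lag, at a rate proportional to edge speed. Halving that speed should therefore roughly halve the slope, unless something else fills the gap or the measurement saturates.

Cell division is the first candidate. It could add closure to both groups, or the membrane could alter cell numbers during the 48-hour pretreatment. To hide a twofold speed difference, however, division would have to supply much of the closure. These are primary cells, confluent at scratching, held in 2% serum and followed for only a day. Division should contribute modestly, perhaps shifting the ratio a little without erasing the separation.

The second consideration is the ceiling at complete closure. If controls close early, treated wells will continue to catch up, and the final photograph will understate the effect. For both to be closed at 24 hours, controls would have to finish within about 12 hours. That is unlikely for an ordinary scratch several hundred micrometres wide in low serum, and the earlier photographs would reveal the difference anyway.

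The expected result is two progressively separating curves, with the membrane group closing at about half the control rate. As a rough illustration, a 600 µm gap with control edges each advancing at 10 µm per hour would be 40% closed at 12 hours and 80% at 24 hours, against 20% and 40% with membrane. Absolute rates will vary among the four patients, but each should show a similar proportional slowing. Slopes over the interval before the control edges meet, compared within each patient, will show this most clearly.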